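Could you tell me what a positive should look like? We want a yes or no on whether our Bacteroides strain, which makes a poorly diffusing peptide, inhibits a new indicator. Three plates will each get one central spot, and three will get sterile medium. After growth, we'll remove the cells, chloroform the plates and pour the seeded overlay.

Pouring onto something unanchored raises the question of whether it stays put, since added liquid can dislodge what seemed settled. In skin tests, a loosely weighted microneedle patch can lift out under its liquid reservoir, making a drug seem unable to cross. Your overlay may likewise move the peptide, which on a shared plate could implicate the wrong strain. But you have only one strain, and distance doesn't enter into your question.

Go ahead as planned. If the indicator is sensitive, expect clearing at the footprint, quite possibly with streaks and distant patches. Wherever it lies, inhibition that recurs on the spotted plates and is absent from the controls means yes.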